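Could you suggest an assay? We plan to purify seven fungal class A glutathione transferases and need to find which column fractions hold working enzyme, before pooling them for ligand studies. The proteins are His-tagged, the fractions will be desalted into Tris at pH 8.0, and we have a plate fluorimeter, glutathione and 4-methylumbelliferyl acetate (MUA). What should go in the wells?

You are about to choose one recipe for seven different proteins. Whenever unlike things share a condition, those it suits least look worse than they are. In enzymatic tagging of accessible DNA, for instance, a hotter reaction improves promoter signal from fixed nuclei but weakens it from unfixed ones.

Your shared condition would be glutathione, which these enzymes' name invites you to add everywhere. You could then pour good fractions away.

Class A isoforms can cleave MUA slowly without glutathione. Adding it accelerates some but leaves others undetectable, probably because the two binding sites overlap. Assay each isoform's fractions both without it and at 5 mM, using 200 µM MUA and a separate enzyme-free blank for each condition. Aim for 2 µM enzyme at the peak and read for an hour. Keep fractions that clearly beat either blank, with a mock purification to exclude host esterase. Afterwards, follow ligand binding by inhibition of the glutathione-free reaction.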